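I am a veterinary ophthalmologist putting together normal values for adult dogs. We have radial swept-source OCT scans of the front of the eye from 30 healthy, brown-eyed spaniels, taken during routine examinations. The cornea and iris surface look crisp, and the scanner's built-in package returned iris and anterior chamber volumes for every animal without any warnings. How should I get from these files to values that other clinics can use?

Your main job is to find out how much iris the package has left out. A crisp front surface says little about the root, where pigment has absorbed much of the light, and the pupil border is easily confused with lens. Summarizing the export would probably give normal values that are too small.

In older people, the iris can read roughly a tenth low while the chamber reads only about 1% high. Those figures have a narrow basis and may not hold for dogs, so measure your own offset.

1. Select a subset spanning your dogs' ages and angle widths, and open all their slices.
2. Redraw the peripheral iris out to where it joins the ciliary body. This matters most, because an omission far from the axis sweeps out a large ring of tissue.
3. Include the whole pupil border and the full thickness of the posterior pigment epithelium.
4. Bring the angle recess to the real apex if it sits on the ciliary body, and adjust the line along the front of the lens.
5. Have another ophthalmologist review the result.
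6. Split each of your N evenly spaced full-width slices at the scan axis. For each half, multiply the outlined area A by its centroid's distance r from that axis. Sum all 2N products to get V ≈ (π/N) Σ(A × r), separately for iris and chamber. Working in millimeters gives microliters.
7. Look again wherever the iris became smaller or the chamber shifted beyond a few percent.
8. Subtract each automatic value from its corrected partner. If the differences are consistent, apply their mean to the remaining dogs and identify those values as estimates. If they scatter widely, retrace every eye.

Publish the software version and the spread of the differences, and acknowledge that the root's position remains partly a judgment.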